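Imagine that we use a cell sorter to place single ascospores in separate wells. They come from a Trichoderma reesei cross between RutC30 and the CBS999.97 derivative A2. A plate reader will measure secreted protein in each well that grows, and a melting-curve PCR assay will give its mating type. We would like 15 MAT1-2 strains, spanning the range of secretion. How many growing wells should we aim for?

Many of you will say thirty, since meiosis distributes the two alleles equally. But we work with the progeny we recover, and in this cross about three in four are MAT1-1. Thirty wells will give you seven or eight MAT1-2 strains. You see the same deficit when every germinating spore is kept, so handing the job to a sorter does not restore an even split.

Now, you may have heard that high producers are biased towards MAT1-2. Ask what that is being compared with. MAT1-2 does become commoner as secretion rises, but it climbs from about a quarter overall and is still outnumbered in the best third. A frequency within a selected group cannot tell you how many wells to fill.

So divide the number you want by its share of the whole population. Fifteen divided by one quarter is sixty, which is enough on average. About ninety gives you better than 95% assurance if that share recurs. Wells where nothing grows do not count, so sort enough spores to obtain ninety living cultures.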